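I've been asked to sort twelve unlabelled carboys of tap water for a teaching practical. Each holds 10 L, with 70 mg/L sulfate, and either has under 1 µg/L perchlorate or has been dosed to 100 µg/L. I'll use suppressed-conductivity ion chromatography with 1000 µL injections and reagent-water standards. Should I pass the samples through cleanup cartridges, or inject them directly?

Untreated samples set against pure standards make me pause, because accompanying substances can shrink a signal. Here the major anions can distort the perchlorate peak, taking 30–50% off a reading near 1 µg/L, and more as volume rises or concentration drops. Labs have had mixed results, so anyone judging compliance at that level should check recovery.

But that bias changes a decision only when it can carry a result across the dividing line. My two groups are at least a hundredfold apart. Even a halved reading from a dosed carboy would be 50 µg/L, and the proportional loss is smaller at high levels anyway. I'll inject directly, use the usual calibration, and label the carboys with large perchlorate peaks as dosed.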